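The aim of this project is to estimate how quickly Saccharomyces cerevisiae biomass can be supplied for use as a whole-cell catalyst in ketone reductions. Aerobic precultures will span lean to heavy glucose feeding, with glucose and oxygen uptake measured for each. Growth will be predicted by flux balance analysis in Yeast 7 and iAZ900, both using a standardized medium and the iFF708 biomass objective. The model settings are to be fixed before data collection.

Every simulation will constrain both uptakes to measured values and block one mitochondrial aspartate transport reaction. Bounds of (0, 0) will be applied to r_1117 in Yeast 7 and its equivalent in iAZ900, with the aspartate-glutamate exchanger left intact.

Uptake constraints alone are insufficient because, in these configurations, a high-flux loop through that reaction inflates growth at high glucose-to-oxygen ratios. Heavy feeding would therefore look too productive. Adjusting ATP maintenance would not eliminate the loop. Catalyst supply estimates will accordingly come from the blocked models at all feed rates.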